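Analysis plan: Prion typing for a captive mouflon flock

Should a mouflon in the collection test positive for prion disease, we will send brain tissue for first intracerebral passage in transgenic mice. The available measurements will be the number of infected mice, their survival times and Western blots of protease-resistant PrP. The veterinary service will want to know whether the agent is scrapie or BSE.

The call will rest on transmission across three hosts together with individual blots. Band size alone is inadequate, because experimental goat BSE gives scrapie-like 21K in some ovine ARQ mice (tgShpIX) and bank voles, while classical scrapie often gives BSE-like 19K in bovine PrP and ovine VRQ mice. The transmission criterion comes from experimental goat BSE and is unproven in mouflon, so we will use it as a starting point with the following checks.

Efficiency in each line will be the fraction of mice positive multiplied by a survival score. Mean survival under 200 days will score 1.00, 200–299 days 0.83, 300–399 days 0.67, 400–499 days 0.50, 500–599 days 0.33, and anything longer 0.17.

Before committing animals, we will score our existing BSE and scrapie references, then rescore with each mean moved up and down by its standard error. We will rely on the profile only if BSE keeps a wide VRQ deficit that no scrapie comes near.

A single mouflon homogenate will then go into ARQ (tgShpIX or tg501), VRQ (tg338) and bovine PrP (tg110) mice. We will subtract the VRQ efficiency from each of the other two. Both differences must be about 0.5 or more to suggest BSE. A shortfall of one score step against both, or a large shortfall against ARQ alone, will not count, because scrapie can produce either.

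Every positive brain will be blotted separately, so that minority types stay visible. In bovine PrP mice, mostly diglycosylated PrPSc will support BSE, whereas much less glycosylated 19K will support scrapie. A few 21K brains will not exclude BSE.

Conflicting evidence, or weak transmission in all lines, will be reported as inconclusive. We will report scrapie only when profile and blots both favour it, and will refer an isolate as BSE-like to the reference laboratory when both favour BSE.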